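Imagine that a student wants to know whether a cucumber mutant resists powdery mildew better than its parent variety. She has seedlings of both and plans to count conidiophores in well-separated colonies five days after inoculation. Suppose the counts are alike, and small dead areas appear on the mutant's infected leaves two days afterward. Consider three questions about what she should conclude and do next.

Why is "susceptible" premature?

Arabidopsis edr2-6, another late-lesion mutant, can appear susceptible when scored this way, yet carries roughly a fifth of wild type's conidiophore density a week after heavy inoculation.

What should she try?

She should inoculate both genotypes heavily and count conidiophores per leaf area late. The benefit isn't established in cucumber, so 100 conidia/mm² and day seven are initial choices.

How does she decide?

She runs both assays on one batch of seedlings and spores, and reports resistance if the heavy, late mutant-to-parent ratio is clearly lower.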